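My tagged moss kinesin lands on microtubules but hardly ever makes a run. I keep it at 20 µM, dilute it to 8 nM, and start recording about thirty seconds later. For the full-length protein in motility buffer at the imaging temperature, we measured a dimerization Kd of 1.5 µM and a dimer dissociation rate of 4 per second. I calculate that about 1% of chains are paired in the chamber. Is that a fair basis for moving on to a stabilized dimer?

Yes, your calculation applies. Fresh dilution from a concentrated stock can leave far more dimers than equilibrium predicts, but only if they survive the loading time. Your measured off-rate gives a lifetime of a quarter of a second. The excess decays as exp(−k_off·t), so it is gone within a couple of seconds, long before recording begins.

Go ahead with the stabilized dimer. Keep the whole native coiled-coil and attach the zipper so that head geometry is preserved. Describe its movement as that of an engineered construct unless you can validate it against the native motor.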